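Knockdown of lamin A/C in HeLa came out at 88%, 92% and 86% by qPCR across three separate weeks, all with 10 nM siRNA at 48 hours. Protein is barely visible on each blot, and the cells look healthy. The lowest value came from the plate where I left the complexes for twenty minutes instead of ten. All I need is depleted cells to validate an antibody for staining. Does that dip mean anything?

That dip doesn't mean anything. Values of 86% to 92% are ordinary variation for transfections done in separate weeks. Your lowest run left 14% of the mRNA and the next left 12%, a difference of about 0.2 cycles, which is within qPCR noise. Ten and twenty minutes are both normal complexing times for common lipid reagents, and the blots show that the protein is well depleted each time.

Keep using 10 nM for 48 hours and go ahead with the staining. Fix and stain control siRNA cells alongside the knockdown, include a secondary-only coverslip, and image everything at the exposure you set on the control. A specific antibody should give a clear nuclear rim, often with some nucleoplasmic signal, that fades sharply in most knockdown cells.

Expect a few bright nuclei from cells that escaped transfection. They make a handy positive control in the same field.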